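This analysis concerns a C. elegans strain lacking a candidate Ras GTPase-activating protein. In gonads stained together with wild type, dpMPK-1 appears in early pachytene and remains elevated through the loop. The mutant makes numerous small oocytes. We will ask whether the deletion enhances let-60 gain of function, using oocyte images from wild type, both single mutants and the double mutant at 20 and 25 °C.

Added staining can mislead when restricted to the loop, as with rskn-1 loss, which suppresses activated Ras and enhances weak mpk-1. Here activation begins in early pachytene, the region linked to Ras-driven small oocytes, and the morphology agrees. We therefore adopt the ordinary prediction of enhancement.

We will measure oocyte area blind to genotype, average within each animal, and compare the double with each single at each temperature, reporting differences with confidence intervals. Wild type will be the reference, rather than lip-1, whose effect on germline signaling remains disputed.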